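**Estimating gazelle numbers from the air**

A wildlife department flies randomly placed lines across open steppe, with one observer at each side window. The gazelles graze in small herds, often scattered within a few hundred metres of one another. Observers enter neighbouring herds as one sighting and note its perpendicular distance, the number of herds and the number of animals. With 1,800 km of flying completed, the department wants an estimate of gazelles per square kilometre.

It is tempting to fit a detection function with group size as a covariate, but this assumes that a sighting means the same thing at every distance. Herds straddling the flight path may be divided between observers, while a similar gathering farther out becomes one entry. Sightings then grow scarcer and larger with distance, and the model compensates for animals already counted. A spurious detection probability of 0.8 adds 25%.

Before fitting anything, plot **total herds and total animals** in equal-width distance bands. Regrouping preserves both. Bootstrap whole transects to judge whether noise could conceal a decline.

Where totals are level out to distance w, use a strip transect: D = N/(2wL), with N the animals inside the strip and L the length flown. Confirm that narrower strips give similar densities. If totals also fall, reduce w or fit a detection function, preferably to individual herds.

Level totals suggest that detection is uniform, though it may still be incomplete. Treat D as a relative index unless you know what fraction of gazelles is seen.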